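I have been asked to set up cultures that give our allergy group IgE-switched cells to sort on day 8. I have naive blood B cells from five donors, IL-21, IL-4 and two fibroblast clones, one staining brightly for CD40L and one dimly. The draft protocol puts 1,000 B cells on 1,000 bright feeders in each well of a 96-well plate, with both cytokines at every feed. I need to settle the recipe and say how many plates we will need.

Sorting requires live cells, and this draft could leave me short. With CD40L feeders and IL-21, even 1 ng/mL IL-4 can reduce survival and yield, and high CD40L makes the loss worse. If numbers were all I needed, I would drop IL-4. Since I need IgE, my best first-week bet is plenty of dim feeders. Adding more feeders is a different thing from putting more CD40L on each one.

I will start with 4,000 dim feeders per well and 10 ng/mL IL-21. IL-4 goes in once, at seeding, titrated upward from 0.1 ng/mL. Later feeds get only IL-21.

That advice rests on a single pair of non-irradiated clones, so I should check ours.

1. I will cross IL-4 (none or 1 ng/mL), clone and density (1,000 or 4,000), using randomised replicate wells from three donors. Without the zero, I could miss what IL-4 costs.
2. On day 8, I will record absolute live B-cell counts, viability and IgE-positive cells.
3. I will code each factor as −1 or +1, fit main effects and interactions, and remove unsupported terms. For IL-4 (A) and expression (B), the model is y = b0 + b1·A + b2·B + b12·A·B. Changing from dim to bright shifts the response by 2(b2 + b12·A), so a negative b12 means the two work against each other.
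4. I will plot every well, coloured by clone, in separate panels with and without IL-4.
5. I will refine the influential doses in a three-level Box–Behnken design with squared terms, then confirm the recipe in the remaining two donors.

Only then will I quote a plate count. If the group later wants secreted IgE at two weeks, I will compare the clones again, because bright feeders can catch up on that measure.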